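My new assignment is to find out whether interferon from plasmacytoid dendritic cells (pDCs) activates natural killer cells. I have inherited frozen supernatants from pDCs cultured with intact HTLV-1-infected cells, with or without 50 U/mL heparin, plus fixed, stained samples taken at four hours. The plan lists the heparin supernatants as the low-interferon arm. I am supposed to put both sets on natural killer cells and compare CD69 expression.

Everything depends on that arm really being low, and I expect it to be high. The label assumes that heparin competes for virions, but these were lodged in an intact surface matrix. They were probably shielded, and heparin may have glued the matrix to the pDCs. If I trusted the label and saw stronger activation, I could conclude that interferon restrains natural killer cells, which would be backwards.

So I will assay interferon first, pairing samples by donor. I will also image the fixed cells and calculate conjugates / (conjugates + single pDCs + single infected cells). Fresh pDCs given a TLR7 agonist, with and without heparin, will reveal any change in responsiveness. The evidence for enhancement is sparse, so I will add a dose series. None of this tells me about transmission, which needs its own assay.

For a real low arm, I will try the envelope's receptor-binding domain and verify the drop. Then I will match heparin carryover across supernatants and block the type I interferon receptor to test whether activation depends on it.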